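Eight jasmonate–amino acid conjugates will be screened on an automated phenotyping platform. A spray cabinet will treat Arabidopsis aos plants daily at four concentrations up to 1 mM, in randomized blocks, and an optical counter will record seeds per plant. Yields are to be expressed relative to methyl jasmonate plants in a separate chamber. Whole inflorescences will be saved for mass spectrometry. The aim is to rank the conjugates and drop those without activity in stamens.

Every candidate is a polar, nonvolatile compound landing on the outside of closed buds, while the reference is volatile. Methyl jasmonate sprays rescue reliably, free jasmonic acid works poorly, and the active hormone JA-Ile yields almost nothing. Flat dose curves could therefore lead us to discard active compounds, and the highest dose offers no assurance against this.

Ranking will depend on a qualifying run. At least six plants per group will receive 0.1% Tween-20 vehicle, 440 µM methyl jasmonate or 500 µM JA-Ile daily for two weeks, with methyl jasmonate kept separate. Evidence across formulations is sparse, so this run will use our own cabinet and mixture.

The screen will proceed only if JA-Ile gives recurring seed set across plants, and JA-Ile will then appear in every block. Otherwise, we will drop no candidate and will explore application inside buds or COI1–JAZ binding with several JAZ proteins.

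Mass spectrometry will be descriptive only, since compounds found in whole inflorescences need not have reached responsive anthers. Any final ranking will reflect activity and delivery together.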